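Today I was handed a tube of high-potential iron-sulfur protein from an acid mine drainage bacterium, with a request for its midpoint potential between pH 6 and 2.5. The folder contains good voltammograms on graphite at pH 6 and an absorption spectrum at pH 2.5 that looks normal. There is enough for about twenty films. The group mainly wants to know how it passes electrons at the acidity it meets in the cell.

It is tempting to go straight to 2.5, but that spectrum describes protein in a cuvette. On graphite the same acidity might inactivate it permanently, perhaps by deforming it in place. I know of little evidence on how common that is, so I need to measure the limit for this pairing.

I will bank the indispensable pH 6 data first. Next come 5.5, 5 and so on, each on its own film, each bracketed by scans at 6. My measure of survival is the closing peak area over the opening one, both with baselines removed. Films also dwindle through rinsing, so I need a control with the same timing and swaps that never leaves pH 6.

If a wave collapses and recovers much worse than the control, that film is finished. I must resist assigning a midpoint to what is left, since it may not represent native protein.

Then I would want to know where the trouble lies. I will run both circular dichroism and visible absorption in solution at that pH. I will also repeat the electrochemistry behind a dialysis membrane, in case the protein is simply leaving, and add 200 mM NaCl, in case it is a reversible charge effect. If neither helps and the spectra are intact, I suspect the surface. Surface infrared should separate absent protein from altered protein, though a band shift could be orientation and needs reading alongside the current. Dried films on gold would be only indirect evidence about graphite.

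Below the limit, I can try premixing one-to-one with a partner cytochrome that still responds there, enclosing both under the membrane and sweeping near 2 mV/s so the exchange has time to show. That needs four controls: my protein alone, the cytochrome alone, a non-partner and a redox-inactive variant. I will report any mediated peak as evidence of electron transfer only, because its position is governed by kinetics and is not a midpoint.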